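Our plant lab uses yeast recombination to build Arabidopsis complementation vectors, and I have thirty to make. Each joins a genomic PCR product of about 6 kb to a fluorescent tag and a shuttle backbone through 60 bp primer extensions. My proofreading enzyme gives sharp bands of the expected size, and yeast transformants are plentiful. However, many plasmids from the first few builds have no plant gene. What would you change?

I would ask whether those sharp bands include the extensions. A 6 kb product lacking its last 60 bases migrates like a complete one, yet has lost the homology needed at that joint. The remaining DNA can circularize and support growth anyway.

Purify and dilute every part, then try amplifying it with 20-base primers that sit at the extreme tips of the intended product. Avoid the extension primers, because they would write the tips back in. Add a blank reaction and, if available, a correct vector.

When the vector gives a product and the insert does not, return to the genomic DNA with a different enzyme, for example PrimeSTAR GXL, even if its rated fidelity is lower. When neither works, adjust the test. Retest new inserts, remembering that a band proves only that some copies are intact. Then assemble with about 50 fmol per part, screen the junctions and sequence the finished vectors.

Support for this approach comes from limited work on Cas9 plasmids, so check on one gene that the share of complete vectors improves.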